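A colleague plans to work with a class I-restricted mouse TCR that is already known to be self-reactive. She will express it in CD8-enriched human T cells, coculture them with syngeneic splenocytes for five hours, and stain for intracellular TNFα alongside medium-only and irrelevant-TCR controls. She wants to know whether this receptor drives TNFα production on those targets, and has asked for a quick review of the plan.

The plan fits the question. TNFα alone becomes risky when a negative is used to declare a receptor free of self-reactivity, because in one human effector line some mouse TCRs respond to splenocytes clearly by CD107a and only faintly by TNFα. Her receptor's self-reactivity is already settled, and the cytokine itself is her endpoint. Degranulation staining would not tell her how much TNFα is made, and a result at background would simply mean no detectable TNFα under these conditions. She should run the experiment as written and report TNFα against her controls.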